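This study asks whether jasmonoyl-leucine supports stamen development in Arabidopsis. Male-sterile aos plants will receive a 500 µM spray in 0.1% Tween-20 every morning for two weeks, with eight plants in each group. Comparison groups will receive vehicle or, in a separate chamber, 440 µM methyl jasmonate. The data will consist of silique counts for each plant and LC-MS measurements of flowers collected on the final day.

Interpretation will depend on an added group given 500 µM jasmonoyl-isoleucine (JA-Ile) identically. We expect this active hormone to fail as a spray, probably through poor access to enclosed anthers. If both conjugates fail, we will report the candidate as unresolved. Neither methyl jasmonate rescue nor detection in whole flowers will change that decision, because neither shows that a conjugate reached responsive anthers. We will then pilot application inside buds, an unproven route, and retest the candidate only after JA-Ile rescues reproducibly.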